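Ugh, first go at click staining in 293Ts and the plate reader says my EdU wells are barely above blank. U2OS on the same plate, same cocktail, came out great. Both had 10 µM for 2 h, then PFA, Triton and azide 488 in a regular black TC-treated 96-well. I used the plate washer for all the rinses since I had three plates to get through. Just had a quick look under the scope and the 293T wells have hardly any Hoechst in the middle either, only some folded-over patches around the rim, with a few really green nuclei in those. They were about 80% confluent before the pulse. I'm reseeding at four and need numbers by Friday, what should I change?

Your 293Ts washed off. They attach much more weakly than U2OS, and bare centers with folded sheets are typical plate washer damage. The green survivors show that the labeling worked, so keep the EdU and cocktail as they are.

1. Coat before four with 0.1 mg/ml poly-D-lysine, 50 µl per well for 30 to 60 minutes, then rinse three times with sterile water and dry. Poly-L-lysine also works.
2. Aim for 50 to 70% confluence, roughly 15,000 cells per well for tomorrow, since dense sheets peel together.
3. Add EdU as a warm 2x solution to the existing medium.
4. Fix without rinsing by adding an equal volume of 8% PFA for 15 to 20 minutes.
5. Skip the washer. Pipette slowly down the wall with a multichannel and leave about 30 µl between washes, removing it carefully before the click.
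6. Include no-EdU wells for background, and normalize the corrected green signal to Hoechst.

Check a few wells under the scope after fixation and again before reading. If coverage is still patchy, image them and count the percentage of EdU-positive nuclei, which tolerates some loss.

Seed a spare 6-well plate today too. If the cells lift again, you can pulse those, stain in suspension and get flow cytometry numbers by Friday.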